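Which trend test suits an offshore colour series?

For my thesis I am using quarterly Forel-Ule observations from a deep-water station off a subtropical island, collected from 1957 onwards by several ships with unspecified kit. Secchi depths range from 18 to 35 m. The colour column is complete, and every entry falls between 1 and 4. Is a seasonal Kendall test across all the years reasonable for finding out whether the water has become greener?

**Best answer:** Yes. The worry with unspecified kit arises in turbid, brownish water, where a ship lacking the Ule set (12-21) could record nothing above 11, making later readings look browner. With the disc visible to at least 18 m and colours no higher than 4, your water never approaches that ceiling. The Forel set alone covers it, so the absence of high classes is expected. Keep every year, use quarters as seasons, and account for serial correlation and the many ties that four classes will produce.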